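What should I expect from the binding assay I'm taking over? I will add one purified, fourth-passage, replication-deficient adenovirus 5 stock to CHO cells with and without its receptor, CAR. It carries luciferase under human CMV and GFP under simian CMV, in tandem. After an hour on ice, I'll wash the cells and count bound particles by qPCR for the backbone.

Internalisation often muddies binding assays, but the ice takes care of that. I do notice a gene between homologous sequences, which can recombine during replication and delete it. These promoters, though only about 61% identical, can strip out nearly all of the intervening gene in three passages. To deliver luciferase, I would want CMV paired with EF1α.

For deletion to mislead me, however, my readout must depend on the missing DNA. Attachment depends on the capsid, and both forms have the same capsid and the same qPCR target. Both cell lines also receive the same mixture. I expect clearly more bound vector on the cells with CAR, and I'll run the assay with this stock.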